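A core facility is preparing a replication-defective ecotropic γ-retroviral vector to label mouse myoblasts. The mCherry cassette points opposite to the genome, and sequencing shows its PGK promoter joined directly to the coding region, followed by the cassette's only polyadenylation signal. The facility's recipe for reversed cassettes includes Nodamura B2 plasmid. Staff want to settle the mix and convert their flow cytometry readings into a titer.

The right mix follows from which RNAs the producers make. One promoter transcribes the vector genome, while PGK transcribes the same DNA in the other direction. Those products can pair along the length of mCherry, and the cell's response to this double-stranded RNA reduces particle output. B2 dampens that response and recovers part of the yield.

B2 can become a liability when a vector also has an intron carrying an antisense polyadenylation signal just after the reversed promoter. Such an insert ends the opposing transcript early, leaving B2 nothing to rescue. Here PGK runs straight into mCherry, and termination comes only after the coding region. The long complementary RNA is still made, so the facility should keep its usual recipe.

The calculation follows from how particles meet cells. When few cells are transduced, most positive cells have received just one functional particle. Counting them therefore approximates the transducing units (TU) added. At higher doses, multiple entries into one cell are counted once, and the estimate falls short.

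1. Transfect transfer, packaging and ecotropic envelope plasmids together with the usual amount of B2 plasmid.
2. Look for red producers. Nothing interrupts this cassette, so a dark plate calls for checking the transfection.
3. Harvest and filter the supernatant, then apply serial dilutions to a known number of mouse cells. Keep an untreated well for gating.
4. Once fluorescence has developed, select wells with fewer than 20% positive cells.
5. Calculate TU/mL = positive fraction × cells seeded ÷ volume of original supernatant in mL.
6. To learn how much B2 contributes locally, make at least three pairs of preparations, substituting empty plasmid for B2 in one member of each pair.

Expect only partial recovery, since the opposing transcripts are still present. Even so, B2 has a real job to do with this construct and belongs in the mix.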